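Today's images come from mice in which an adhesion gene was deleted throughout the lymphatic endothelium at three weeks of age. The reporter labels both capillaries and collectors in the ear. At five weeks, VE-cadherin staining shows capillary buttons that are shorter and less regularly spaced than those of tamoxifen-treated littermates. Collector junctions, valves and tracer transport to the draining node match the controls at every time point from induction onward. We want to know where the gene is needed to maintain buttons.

Before answering, look downstream. Badly damaged collectors can disorganize buttons within two weeks, even in capillaries that retain the gene. When that damage is present, a pan-lymphatic deletion cannot tell you where the gene acts. These collectors, however, have kept their junctions, valves and transport throughout, so there is no collector failure to blame. We can therefore read the images in the ordinary way. Compare button length, spacing and orientation with littermate values, mouse by mouse, and take the defect as support for a requirement in the capillary endothelium.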